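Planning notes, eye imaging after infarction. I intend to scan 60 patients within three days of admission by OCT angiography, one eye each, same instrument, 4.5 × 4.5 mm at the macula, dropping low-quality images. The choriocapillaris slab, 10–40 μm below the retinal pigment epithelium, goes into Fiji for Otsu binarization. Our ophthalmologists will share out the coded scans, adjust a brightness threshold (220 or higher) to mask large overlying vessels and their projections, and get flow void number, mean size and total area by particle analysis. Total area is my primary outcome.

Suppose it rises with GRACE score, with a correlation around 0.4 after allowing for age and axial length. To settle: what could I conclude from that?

Let's start with red cells moving through the choriocapillaris and follow their signal. The instrument detects change between repeated scans, so very slow flow gets left behind, and a void can mean either a missing capillary or a sluggish one. The light then returns through pigment epithelium, retina and lens, where drusen or cataract can turn real flow into darkness. Could sicker patients simply give darker scans? That would need signal loss to track GRACE substantially after we have dropped poor images and allowed for age. It seems unlikely to explain 0.4, and we can check it against the recorded signal strength.

Next we cut the slab, leaving behind flow outside the same depth band in everyone, and Otsu sorts the remaining pixels into bright and dark. Then comes the hand-set mask, where two readers could exclude different pixels. But which pixels? At 220 and above, they are disagreeing about the brightest ones, while our outcome is built from the dark ones. If we mask after fixing the Otsu cutoff, void area is essentially untouched. If we mask first, trimming the histogram can nudge the cutoff, but with coded scans shared out independently of severity, that mostly adds noise and weakens a correlation.

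Particle analysis then groups the dark pixels. A thin bridge can merge two voids, changing number and mean size, but total area barely moves. Finally, converting pixels to area depends on eye length, which we have allowed for.

So we could conclude that patients with higher GRACE scores have moderately more macular choriocapillaris without detectable flow shortly after infarction, beyond what age and axial length explain. With 60 patients, the 95% interval is roughly 0.15 to 0.6, and the manual mask doesn't undermine that association. It would leave open whether we are seeing longstanding microvascular loss or temporarily reduced perfusion, and whether the scan predicts outcomes.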